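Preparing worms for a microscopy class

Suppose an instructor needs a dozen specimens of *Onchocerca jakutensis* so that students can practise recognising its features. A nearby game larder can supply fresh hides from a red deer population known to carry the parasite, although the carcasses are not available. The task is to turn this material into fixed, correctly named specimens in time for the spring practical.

Take the hides and collect the nodules from their inner surface in the ordinary way. They are a valid source of the species required.

Hides fall short when the purpose is to say which species a herd carries. As seen directly at skinning, though without counts by surface, *O. jakutensis* nodules cling to a red deer's hide and *O. flexuosa* nodules are left in the carcass fascia, so such a survey needs both surfaces. The instructor, however, wants only specimens of *O. jakutensis* and will draw no conclusion about anything else in the deer. What remains on the carcass has no bearing on that job.

1. Lay each hide hair side down, and search the areas that covered the lower back and thighs by eye and by touch.
2. Cut out the nodules whole, and place them in containers labelled with the source and date.
3. Prepare a 10% v/v subtilisin solution at pH 8.0, adding 2 drops of Mollescal-C for every 10 ml.
4. Digest the nodules in it at 58 °C to release the worms from the host tissue. Begin with 2 hours for small nodules, and continue if the worms are still enclosed.
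5. Transfer the freed worms to 70% ethanol to fix them.
6. Identify them under the microscope, and confirm the species as usual by sequencing nd5 from a small piece. The sequence mostly agrees with the morphology.
7. Label each vial with the species, host, locality and date, and set aside the specimens that show the diagnostic features best.

The instructor should accept the larder's offer and work through the hides until twelve good specimens are in ethanol.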